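Dear student,

A native gel is meant to tell you whether a protein complex is whole. After treatment with the crosslinker DSSO, however, a complex that is intact in solution can separate during the run. Possibly the reagent loosens an interface that it fails to tie together.

Cell culturists meet something similar when they lift cells from around heart explants with an enzyme. In serum-free medium, later harvests can dwindle, probably because the dish's fibronectin coating comes off too. In each case, a routine step seems to undo an attachment, and good material gets written off.

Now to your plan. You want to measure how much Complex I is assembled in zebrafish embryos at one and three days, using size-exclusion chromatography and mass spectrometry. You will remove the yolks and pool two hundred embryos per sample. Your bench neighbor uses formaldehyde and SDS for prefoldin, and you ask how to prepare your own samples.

Your answer depends on subunits staying together while the embryo is dissolved around them, and whatever dissolves tissue may also part loosely held partners. SDS would be your electrophoresis or harvesting enzyme, and any unbridged contact your weak interface or coating. You might report immature mitochondria where assembly was complete. A dish can be recoated, but your contacts have to be kept from the start.

Your neighbor's recipe offers no guarantee, because formaldehyde can secure cytosolic complexes and miss those facing the mitochondrial matrix. In human cells, Complex I mostly emerges as monomers despite 6% for half an hour, probably with too few links. I suspect the same in fish, but don't know.

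Start with cold, unfixed extracts in a mild detergent such as digitonin. If you want fixation, titrate it against Complex I itself, extract in 4% SDS at no more than 37 °C, and separate in 0.2% SDS. Adopt it only if subunits that travel together natively still share an early peak.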